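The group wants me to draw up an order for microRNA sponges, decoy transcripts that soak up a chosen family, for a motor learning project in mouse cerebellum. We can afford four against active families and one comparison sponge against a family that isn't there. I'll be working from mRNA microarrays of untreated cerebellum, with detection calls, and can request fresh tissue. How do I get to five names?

These are really two jobs, and the arrays help with just one. In mouse tissues other than heart, lowered targets on a microarray point to microRNAs that are more abundant on average. But raised targets don't pick out microRNAs detectably scarcer than those with unshifted targets. If I took the comparison sponge from the raised end, it could block a functioning family and spoil the baseline for every behavioural test.

For the four active families, I'll start with genes called present. I'll map them to TargetScan conserved seed predictions, which recover more known microRNAs in mouse brain than miRanda or RNAhybrid do. MicroRNAs sharing a seed, their target-recognition segment, get treated as one family, and a family needs more than 50 expressed targets to stay in.

My reference will be every expressed predicted target. Working in log expression, I'll run two one-sided tests for lowering per family, the Wilcoxon rank sum and Welch's t, each with a cutoff of p < 0.1. My third criterion is the number of targets under the reference median divided by the number over it. I'll accept the largest ratios, roughly matching the number of families that the tests accept. Meeting any two criteria puts a family on my shortlist.

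That isn't yet an order. The screen agrees only modestly with known expression, misses a third or more of known microRNAs across mouse brain, liver and muscle, and lets some scarce ones through. It also can't tell me which family member is present. So I'll request the tissue and measure the leading candidates by validated RT-PCR.

For the fifth sponge, I'll look for candidates in existing direct measurements of cerebellar microRNAs and put them on the same plates. Every member of that family needs to read low, since a sponge catches relatives too. I'll order against four families confirmed as abundant and one measured as scarce.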